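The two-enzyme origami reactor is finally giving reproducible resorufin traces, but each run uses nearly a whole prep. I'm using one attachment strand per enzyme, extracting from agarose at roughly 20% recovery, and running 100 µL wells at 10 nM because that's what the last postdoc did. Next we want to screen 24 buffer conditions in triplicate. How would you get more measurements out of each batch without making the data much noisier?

I'd shrink the assay first, aiming for 20 µL at 2 nM in a black, low-volume, non-binding 384-well plate. That takes each well from 1 pmol to 40 fmol, so 72 wells need about 3 pmol instead of 72. Resorufin is usually bright enough to allow it.

1. Spend part of one prep testing 0.5, 1, 2 and 5 nM in triplicate, with 10 nM as a reference. Choose the lowest concentration with a slope at least ten times the blank drift and replicate variation under about 10%. Cascade rates can fall faster than concentration because the intermediate is shared through the solution, so expect a longer lag and read for 30 to 60 minutes.

2. Control the noise that comes with small volumes. Include 0.01% Tween 20 or 0.1 mg/mL BSA, pipette at least 2 µL from a common stock, start with a multichannel, then spin and seal the plate. Randomise positions and avoid the outer wells.

3. Replace gel extraction, your next biggest loss. PEG precipitation often recovers 70% or more. Mix 1:1 with 15% PEG 8000 and 500 mM NaCl in magnesium-containing buffer, spin at 16,000 g for 25 minutes, and resuspend gently. Compare activity per origami and free enzyme carryover with your gel-purified material. If the enzymes suffer or carry over, use size exclusion or bead capture with strand-displacement release.

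4. Leave the attachment design alone for this screen, since it is finally reproducible. Later, try three or four handles per site, since a single strand can leave sites empty and lower the rate per origami. At 70% occupancy per enzyme, only about half the reactors carry both. The gain may not hold for every design, so compare both versions at equal origami concentration before using less per well.

5. Pool enough material for the whole screen, with about 30% extra, and repeat your standard buffer on every plate. Give each buffer a blank and a resorufin standard, because fluorescence drops below about pH 7 and can mimic lower activity.

If material is still tight, screen in duplicate and retest the best five or six with an independent prep, alongside free enzymes to see whether the benefit depends on the origami.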